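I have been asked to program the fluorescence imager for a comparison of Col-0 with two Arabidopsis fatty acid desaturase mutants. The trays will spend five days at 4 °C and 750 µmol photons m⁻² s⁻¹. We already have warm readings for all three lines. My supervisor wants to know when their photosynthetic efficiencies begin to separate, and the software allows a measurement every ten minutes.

Normally I would match the interval to the kinetics and ignore the flashes because they add so little light, but that photon count is a poor guide to harm. Measuring chilled plants more often than hourly can substantially inhibit them, possibly because each saturating pulse floods the electron carriers while carbon fixation and repair are slow. I could lower ΦPSII myself and blame the mutations.

I will therefore record F′ and Fm′ every 60 minutes and calculate ΦPSII = (Fm′ − F′)/Fm′. Any daytime dark relaxation will last two minutes, since longer darkness may bring its own stress.

The hourly limit rests on thin evidence, so I want some plants of each line in the same cold and light, pulsed only before dawn. I will compare Fv/Fm every morning and ΦPSII once at the finish. If the hourly plants lag, I will widen the spacing.

Should we need ten-minute detail, it will come from separate plants. The main trays go faster only after a five-day pilot with our pulse settings shows no penalty.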